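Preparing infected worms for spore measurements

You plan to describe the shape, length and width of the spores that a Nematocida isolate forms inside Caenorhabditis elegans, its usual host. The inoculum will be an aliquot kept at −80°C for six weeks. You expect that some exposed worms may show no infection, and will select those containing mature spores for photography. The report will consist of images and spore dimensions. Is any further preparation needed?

Assessment: The frozen aliquot is suitable. Stored spores become a problem when an absence of infection is used to exclude a host. Nematocida ausubeli held for a month at −80°C can miss the barely susceptible Oscheius tipulae while infecting essentially all C. elegans, which is why host range surveys call for fresh spores and a poorly susceptible control.

Here, every measurement comes from a worm that is visibly infected, and nothing is inferred from the others. Frozen Nematocida stocks generally remain suitable for routine infection of permissive hosts, and the infections they produce count.

Procedure:

1. Prepare uninfected L4 larvae or young adults on 6 cm plates, with about 20 animals on each. Set up enough plates to provide several worms for photography.
2. Thaw the aliquot, mix it and count the spores. Apply your routine dose, or 5 million spores in 100 µl of water per plate.
3. Keep a spore-free plate as a check on the culture and a reference for normal appearance.
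4. Incubate at 23°C and inspect at 72 hours. If you see mainly meronts, look again at 120 hours.
5. Mount worms that contain mature spores. Choose spores within host cells, so that you do not measure swallowed inoculum lying in the gut lumen.
6. Photograph spores lying flat in the focal plane, using a calibrated scale. Measure length and width in several worms, keeping any distinct size classes separate.
7. Report the host strain, temperature, sampling time and storage history, along with the numbers of spores and worms measured.

If material is scarce: Expose more plates to obtain enough specimens. A low yield costs time, but your description makes no claim about the fraction infected.

Action: Proceed with the stored aliquot and measure the spores in the infected worms. This job needs neither a fresh purification nor an additional control host.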